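A test that needs two things to happen will miss cases where only one does. Consider plant viruses. To find them by small RNA sequencing, you need infection, and you need the plant to chop up enough viral RNA. Widely infected samples can look clean, possibly because that defence is subdued.

Or consider corals in the solvent dimethylformamide. They may throw out their digestive filaments, for reasons we don't understand, without bleaching or dying, so the usual checks record no harm. Both times, something real lacks the consequence we chose to watch.

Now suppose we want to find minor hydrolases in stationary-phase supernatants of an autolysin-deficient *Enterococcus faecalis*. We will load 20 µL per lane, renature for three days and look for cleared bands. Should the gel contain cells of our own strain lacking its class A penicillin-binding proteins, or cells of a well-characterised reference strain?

Again we are watching a consequence that may not follow. Cleavage is our infection or stress, and clearing is our sequence signal or bleaching. A normally cross-linked wall probably withstands light cleavage, so we would count too few enzymes.

Take our own mutant. Its looser walls can reveal an enzyme that even the parent's walls hide. And here is something no analogy would tell you: that enzyme barely digests another strain's walls in solution. So autoclave exponential-phase mutant cells and cast them at 0.2%, beside a parental control. Try them both acid-stripped and intact, because shedding the wall polymers can raise activity or wipe it out.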